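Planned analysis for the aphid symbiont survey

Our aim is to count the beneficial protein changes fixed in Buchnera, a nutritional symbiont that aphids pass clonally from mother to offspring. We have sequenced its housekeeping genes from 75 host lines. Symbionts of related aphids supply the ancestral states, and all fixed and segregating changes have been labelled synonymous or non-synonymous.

We will estimate a = kA − kS × R, where R = PA/(PS + 1), k counts fixations, P polymorphisms, A non-synonymous and S synonymous changes. Clonal sweeps also fix mildly deleterious mutations, so omitting the high-frequency variants that expose this tends to overstate adaptation.

If R below 15% frequency clearly exceeds R at 15–75%, and the latter gives positive a, we will use all unfixed variants from 15% up. If those ratios match but replacements accumulate above 75%, suggesting competing beneficial clones, we will keep 15–75%. We will report both, noting that dominant background selection can depress either.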